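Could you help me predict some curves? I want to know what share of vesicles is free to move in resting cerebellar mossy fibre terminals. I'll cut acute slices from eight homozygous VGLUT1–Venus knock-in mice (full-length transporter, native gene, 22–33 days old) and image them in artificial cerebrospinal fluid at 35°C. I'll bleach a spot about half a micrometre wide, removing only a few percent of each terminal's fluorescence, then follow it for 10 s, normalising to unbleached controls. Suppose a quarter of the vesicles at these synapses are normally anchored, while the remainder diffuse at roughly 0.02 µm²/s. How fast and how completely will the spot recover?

Let's follow one vesicle. It has carried Venus-tagged transporter since it formed, so could the tag have changed its filling, release or resupply? The full-length protein is expressed from its own gene, and a severe defect would be conspicuous in homozygotes, since losing VGLUT1 is seriously disabling. A subtler defect would have to alter anchoring or drag substantially, and Venus adds only a few nanometres to a roughly 40 nm vesicle. That is unlikely to matter.

Our vesicle then goes through slicing, recovery and warming to 35°C. Its axon is cut, so the terminal is largely silent, which is the resting state we want. During our 10 s it will almost certainly just wander or stay tethered, without fusing.

Could we run short of bright replacements? We bleach only a few percent of the terminal, so the plateau falls by only two or three points.

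With a 0.25 µm radius, we estimate the recovery time as r²/4D, or 0.0625/0.08, about 0.8 s. We should therefore see half of the eventual recovery in roughly one second, depending on the optical profile, followed by a slow tail. By 10 s, roughly 70% of the bleached signal should be back, approaching 75% after correcting for the total fluorescence lost. The missing quarter represents our anchored vesicles.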